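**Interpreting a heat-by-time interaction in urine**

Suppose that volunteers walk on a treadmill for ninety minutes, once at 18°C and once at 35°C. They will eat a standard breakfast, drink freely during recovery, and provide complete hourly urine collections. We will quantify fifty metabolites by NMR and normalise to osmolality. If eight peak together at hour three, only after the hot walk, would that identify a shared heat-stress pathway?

**Best answer**

All eight results would share one divisor, which your treatment can influence. When the standard of comparison drifts, its drift gets attributed to whatever is being compared. Bat ecologists meet this when they define normal warmth by pre-flight skin temperature: cold bats lower their own standard, and their torpor is missed.

Your standard is osmolality. If heat prompts enough drinking to take it from 900 to 180 mOsm/kg at hour three, every unchanging signal will peak fivefold together. Unrelated compounds, or mere noise, would look like a pathway.

You could interpret the peak only after showing that the eight remain quantifiable in the most dilute urine and that their raw concentrations follow osmolality. Examine the hour-three fits, and count values below the quantification limit for every hour and temperature. Set aside unreliable compounds, and handle nondetects as censored. Plot log concentration against log osmolality, within groups too, normalising slopes near one and analysing flat compounds undivided. Recheck any curve that mirrors the reciprocal of osmolality. Then multiply reliable concentrations by urine volume, and compare the same hours between hot and cool walks.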